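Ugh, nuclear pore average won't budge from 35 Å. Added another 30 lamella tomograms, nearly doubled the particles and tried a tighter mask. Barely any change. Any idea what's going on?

I'd suspect pore heterogeneity first. Diameters and ring positions vary, so extra particles just reinforce the same blur.

- If you're averaging whole pores, expand the C8 symmetry, re-extract individual spokes and refine locally. Then recentre on each ring separately, with a soft, generous mask.
- If individual rings also stall, suspect tilt alignment. Compare your thinnest, best-aligned tomograms against an equally sized random subset. If they win clearly, realign or drop the rest.
- Rule out a processing ceiling before either test. Pixels near 17 Å cap you at about 35 Å, so unbin to 7 Å or finer. Check CTF correction too, as the first zero at 6 µm defocus and 300 kV is also near 35 Å.

If nothing shifts, classify without alignment to remove junk and check for flipped pores.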